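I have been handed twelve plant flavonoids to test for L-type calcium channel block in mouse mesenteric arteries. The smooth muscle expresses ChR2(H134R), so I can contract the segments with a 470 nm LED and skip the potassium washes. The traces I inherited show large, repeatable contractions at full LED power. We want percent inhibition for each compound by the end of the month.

Before adding any flavonoid, I need to know whether those contractions require L-type channels. Dim light opens the channels by depolarization, but bright light apparently lets in enough calcium through ChR2 to bypass them. At full power, a perfect blocker could look nearly inactive.

I will measure irradiance at the vessel and record seven-minute plateaus from 0.01 to 7 mW/mm², crowding the points below 0.2. Then I will repeat the series in 1 µM nifedipine, checking that it nearly eliminates the KCl response. Each curve gets fitted to T = Tmax/[1 + (EL50/I)^s], with intensity I, half-maximal intensity EL50, and slope s. My ceiling is the brightest light at which 1 − T(nifedipine)/T(control) is still at least 0.95. I will screen fresh segments below it, accepting smaller contractions and keeping nifedipine as the positive control.

Borrowing an aortic setting won't do, because mesenteric vessels can need roughly three times more light. ChR2 also passes protons, so going above 0.1 mW/mm² means verifying stable intracellular pH first. Any hits will need calcium current recordings, since other targets can also reduce this contraction.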